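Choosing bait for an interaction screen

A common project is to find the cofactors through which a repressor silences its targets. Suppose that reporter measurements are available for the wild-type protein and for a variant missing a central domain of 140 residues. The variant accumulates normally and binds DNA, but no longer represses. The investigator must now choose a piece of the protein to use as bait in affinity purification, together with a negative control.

A large deletion can inactivate sequence that it leaves intact, even in a stable protein that still binds DNA. The central domain might therefore capture irrelevant cofactors.

Before choosing bait, scan the domain and both borders with contiguous short deletions, and ask whether DNA-tethered fragments lacking it repress. Follow each inactivating deletion, especially in a linker, with length-matched scrambled replacements, judging each activity independently. A segment that tolerates replacement probably provides spacing and makes poor bait. Use the smallest repressing fragment containing the required segment, with an inactive replacement, if one exists, as the control.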